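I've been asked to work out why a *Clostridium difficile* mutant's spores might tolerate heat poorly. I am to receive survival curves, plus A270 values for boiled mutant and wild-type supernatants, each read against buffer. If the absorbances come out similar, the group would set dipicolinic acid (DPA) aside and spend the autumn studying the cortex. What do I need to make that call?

There is no unboiled sample in this dataset. Nearly DPA-free *C. difficile* mutants can give high A270 without heating, so matching wild type wouldn't rule out DPA loss.

I'll request two equal aliquots per preparation, one boiled and one kept at 37°C for an hour, and calculate the difference in supernatant A270. I'll also measure terbium fluorescence in those supernatants (270 nm excitation, 545 nm emission), since it excludes the false signal. If terbium shows normal DPA, we move on to the cortex. If it shows little, we pursue DPA first.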